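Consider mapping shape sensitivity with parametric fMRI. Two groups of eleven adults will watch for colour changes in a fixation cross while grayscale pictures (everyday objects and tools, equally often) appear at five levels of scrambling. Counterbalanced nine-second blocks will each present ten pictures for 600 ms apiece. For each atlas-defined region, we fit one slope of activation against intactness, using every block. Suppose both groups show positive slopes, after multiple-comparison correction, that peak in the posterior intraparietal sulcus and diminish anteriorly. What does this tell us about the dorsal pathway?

I picture myself in the scanner, watching the cross while ten pictures pass in nine seconds. Each lasts long enough to recognise when intact, but I have no reason to name it or act on it. The colour task stays the same throughout, and counterbalancing spreads my fatigue and adaptation across scrambling levels.

When an intact hammer appears, I may still evoke a grasp automatically. Since tools make up half the pictures and the slope pools everything, a tool-only response could produce a positive average. But to explain this result, it would have to supply most of the slope in the posterior intraparietal sulcus. Grasp and tool-use associations are most prominent farther forward, around the anterior intraparietal sulcus and supramarginal gyrus, so I would expect them to strengthen the anterior end, where the observed effect is weakest. Posterior parietal cortex is also known to respond to the shape of objects with no learned use. Tools may contribute, and separate category slopes would show how much, but they are unlikely to create this pattern.

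Might intact pictures simply draw my attention? Somewhat, and the intraparietal sulcus is sensitive to that. The fixation task limits it, however, and comparable performance across levels would argue against a large shift. Scrambling also changes local image features, but the extra edges it commonly introduces tend to drive early visual cortex more strongly, the opposite direction to these slopes.

I would conclude that the dorsal pathway is sensitive to coherent object shape even when shape is irrelevant to the task and no action on the objects is required. That sensitivity is strongest in the posterior intraparietal sulcus and declines anteriorly, in both groups. This fits a gradient from more visual to more action-related processing, although the experiment doesn't test the anterior regions' function or show that dorsal activity is necessary for recognition.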